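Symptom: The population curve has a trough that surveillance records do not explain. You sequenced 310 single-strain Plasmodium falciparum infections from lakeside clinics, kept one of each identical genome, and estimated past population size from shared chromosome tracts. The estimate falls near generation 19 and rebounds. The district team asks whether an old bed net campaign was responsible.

Possible cause: Siblings survive clone removal. Their tracts, inherited from ancestors under 1.5 generations back, can contribute to an IBDNe trough around generation 20, however accurate the caller.

Check: This explanation is partial and has had mixed support across labs, so test it locally. Simulate smooth demography with your sample size, recombination rate and marker density, saving the genealogies. Delete true tracts younger than 1.5 generations and any calls overlapping them in the same pair. Fit true and called tracts before and after deletion. If relatives contribute, expect much shallower troughs in both.

Action: Keep hmmIBD at about 2 cM. A 4 cM minimum leaves sibling tracts in place while making older estimates less precise or too low. Field tracts cannot be filtered by age, so calculate each pair's summed tract length divided by map length, and rerun after pruning at, for example, 0.5, 0.35 and 0.25. Calibrate this unvalidated substitute in your simulation, since heavy pruning can inflate recent estimates.

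Reporting: Describe the overall trend. Crediting the nets requires independent evidence.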